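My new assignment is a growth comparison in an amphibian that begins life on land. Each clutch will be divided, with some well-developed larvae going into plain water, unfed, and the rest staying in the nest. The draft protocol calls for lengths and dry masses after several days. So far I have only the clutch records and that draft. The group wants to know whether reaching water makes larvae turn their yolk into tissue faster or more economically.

Above all, I need to look inside the guts of both groups. Every larva gets a ventral photograph under the dissecting scope, with the body wall opened if it hides the intestine. I will keep three separate scores, for yolk, foreign matter and feces, and read the aquatic animals against their nest siblings. Leaving out food does not guarantee a fast. Two days among unnoticed microbes and debris can be enough for full guts and droppings, while larvae in the nest are still stuffed with yolk. Size alone cannot separate that from quicker yolk use.

A single endpoint therefore will not do. I need a baseline from each clutch at division, followed by same-age samples from both treatments. I will start within hours, as visible yolk might not last two days.

The scores will tell me when swallowing starts, and only samples before then can support statements about yolk conversion. Should that interval prove too short, I can try rinsed animals, filtered water and frequent moves to fresh containers, verifying the outcome with another round of gut checks.

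Efficiency will be dry tissue gained over dry yolk lost, worked out per clutch and treatment. Ingested matter belongs in neither quantity, which takes care when yolk lies within the intestinal coils. Nor can I rescue late samples by emptying them, since digested food may already be tissue. If ingestion accounts for a fraction f of the gain, my estimate is multiplied by 1/(1 − f), so a quarter would make it a third too high.

Finally, I will ask which came first, the size gap or the foreign matter. Unless I can show that the gap did, I will describe any advantage as greater growth in water and offer both yolk use and incidental feeding as explanations. I should not claim that feeding caused it, either. The concern rests on descriptive evidence from a single species, with the nutritional benefit unmeasured.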